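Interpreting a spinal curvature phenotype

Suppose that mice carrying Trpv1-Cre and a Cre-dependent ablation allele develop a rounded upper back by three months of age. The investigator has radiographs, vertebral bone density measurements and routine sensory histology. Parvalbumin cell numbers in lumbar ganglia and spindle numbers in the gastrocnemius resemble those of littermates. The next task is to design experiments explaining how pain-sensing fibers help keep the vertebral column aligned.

Normal counts like these arise whenever limb proprioceptors survive, because they dominate lumbar ganglia and supply the gastrocnemius. Back proprioceptors are molecularly distinct, and some express Trpv1 before birth, which exposes them to this ablation.

Before pursuing a pain mechanism, compare mutants with littermates for parvalbumin/Runx3 neurons per T6-T9 ganglion, absolute numbers of innervated erector spinae spindles and tendon organs, and VGLUT1 boutons on ChAT-positive median motor column neurons. Deficits there would not prove what bent the spine, but the curvature could no longer be assigned to missing pain fibers alone.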